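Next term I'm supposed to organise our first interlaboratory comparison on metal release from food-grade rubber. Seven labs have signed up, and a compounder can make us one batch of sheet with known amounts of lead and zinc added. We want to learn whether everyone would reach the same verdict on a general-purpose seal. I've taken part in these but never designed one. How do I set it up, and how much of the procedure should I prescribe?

Since you want to compare verdicts, prescribe very little in the main exercise. Give everyone the same sheet, seal dimensions, intended use and market, then let them choose simulants, conditions, calculations and limits as they would for a customer. Those choices may cause more disagreement than the measurement does. For example, some rubbers release far more lead into 50% ethanol, the dairy simulant, than into acid, so a lab using only acid could pass a seal that others fail.

Add two controls to locate any differences:

- Include a prescribed migration in both 3% acetic acid and 50% ethanol, say for two hours at 70 °C, using 1 dm² per 100 mL, with each element judged by its higher result. Require three specimens per liquid, each exposed three times, and define how area is counted and ethanol is removed before measurement. Release this protocol only after the verdicts arrive, so it cannot steer them.
- Send a common acidified solution of lead and zinc at undisclosed concentrations to check measurement alone.

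Prepare the material carefully:

- Aim for lead release around twice the expected limit and zinc around half, each in the liquid that extracts more, and collect verdicts for each element. At the limit itself, split verdicts are inevitable.
- Try a small pilot mix in both liquids if possible, because added content does not predict release. Count any zinc oxide in the cure system. If the batch misses your target, adjust the seal's stated food volume.
- Test migration in duplicate at ten positions, randomise the pieces among labs, and recheck stability at the end. Keep a third of the sheet spare.

Allow about six weeks per stage, and code the labs. Your reporting form should capture simulants, raw concentrations, blanks, area, volume, conditions, which exposure was judged, uncertainty, the limit and its source, and the decision rule.

Seven labs give a weak consensus, so plot individual results against the median for each liquid with a tolerance agreed beforehand, perhaps 30% for migration. Judge the solution against its prepared value. Disagreement on the solution points to measurement, disagreement starting with the prescribed test points to specimen or extract handling, and disagreement only in the open exercise points to test choice or interpretation.

Finally, send everyone the same hypothetical borderline dataset to judge. It costs nothing and exposes differing decision rules.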